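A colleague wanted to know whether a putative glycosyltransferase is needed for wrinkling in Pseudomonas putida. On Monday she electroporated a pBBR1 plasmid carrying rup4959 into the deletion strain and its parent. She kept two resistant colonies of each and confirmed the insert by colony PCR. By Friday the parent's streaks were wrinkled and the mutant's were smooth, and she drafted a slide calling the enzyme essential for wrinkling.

The slide is premature. A rearranged plasmid can pass both her checks while making no active cyclase, and electroporation has been reported to rearrange this construct, though how often is unknown. Conjugation was not seen to do so.

She should compare restriction digests of the recovered and original plasmids, then cure the mutant by growing it without antibiotic. Next she should reintroduce the construct by filter mating with a donor and pRK600 helper, scoring at least 50 exconjugants after 48 hours. Uniform wrinkling would implicate the earlier plasmid. Continued smoothness would justify complementing the deletion.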